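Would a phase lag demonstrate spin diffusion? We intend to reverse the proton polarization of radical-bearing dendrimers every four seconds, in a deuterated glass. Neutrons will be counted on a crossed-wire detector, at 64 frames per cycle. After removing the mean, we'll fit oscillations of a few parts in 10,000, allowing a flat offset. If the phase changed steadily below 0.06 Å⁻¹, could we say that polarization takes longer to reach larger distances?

Best answer: Not yet, because you would be reading timing from an instrument whose own operations repeat at the signal's frequency. Two oscillations of one frequency add to give a single oscillation with a new phase. If their proportions vary across the data, that phase drifts even when nothing is delayed.

For you, the extra oscillation could be a detector background that grows toward low Q. It could create a lag or conceal one, giving a false diffusion time, and a flat offset can't absorb it.

Wire detectors can have a frame-locked response, probably a readout effect, which cycle-mean subtraction doesn't touch. On one it amounts to some 7 × 10⁻⁴ per pixel, its phase advancing row by row. Leaked beam shows it as apparent transmission changes, and feeds it along the wires.

Minimize leakage and avoid normalizing by beam spots. Collect equally good statistics on matched solvent, keeping the microwave cycle, trigger, frames, geometry and beamstop unchanged. On a common scale, subtract its cosine and sine coefficients from the dendrimers' at each Q, and only then calculate the phase.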